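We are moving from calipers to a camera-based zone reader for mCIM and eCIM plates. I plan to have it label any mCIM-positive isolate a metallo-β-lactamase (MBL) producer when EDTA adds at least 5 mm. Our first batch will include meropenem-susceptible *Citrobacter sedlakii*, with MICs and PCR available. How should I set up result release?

Most people would release automatically, but *C. sedlakii* with extra SED-1 gene copies can meet your rule without an MBL. The heavy inoculum lets weak serine-enzyme activity drain the disk. EDTA's effect remains unexplained.

Hold double positives lacking an MBL gene. Don't automatically clear them either, since true MBLs can show low carbapenem MICs, ceftazidime-avibactam susceptibility and negative PCR. Repeat the mCIM with imipenem and imipenem-relebactam separately, beside KPC, NDM and negative controls. Zone recovery supports a serine enzyme, possibly a carbapenemase. Sequence unresolved isolates, and meanwhile release "class unconfirmed, maintain precautions."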